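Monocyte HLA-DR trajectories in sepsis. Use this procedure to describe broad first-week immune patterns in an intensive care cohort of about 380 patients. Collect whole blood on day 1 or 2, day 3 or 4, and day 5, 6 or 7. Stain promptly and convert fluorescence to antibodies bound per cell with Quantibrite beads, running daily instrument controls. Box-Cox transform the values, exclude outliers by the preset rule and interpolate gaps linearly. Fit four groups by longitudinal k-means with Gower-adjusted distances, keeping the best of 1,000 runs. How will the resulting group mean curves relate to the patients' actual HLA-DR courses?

If these curves misled you despite good bead and instrument controls, I would look first at missing samples. Patients who die or leave early lose their later values, and filling these in could misrepresent their courses. To change the broad picture, losses would need to dominate a group. They are more likely to bias its final point somewhat, so show observed counts, deaths and discharges by window, and avoid extending courses beyond death.

Next, k-means returns four groups even from a continuum, and measurement noise can move borderline patients between them. However, HLA-DR in sepsis varies severalfold between patients and often changes substantially during recovery, well beyond usual assay error. Prompt staining also limits the artificial rise in stored blood. Noise should therefore blur boundaries without inventing the main patterns.

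I would expect the curves to be fair, smoothed summaries of the patients' broad levels and directions, such as persistently low, recovering, declining or relatively high. Individuals will scatter around them, and brief dips between the three samples will be missed. Back-transformed means will generally sit below arithmetic means in antibodies per cell. The procedure suits your descriptive aim, with the four groups understood as convenient summaries rather than proven biological subtypes.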